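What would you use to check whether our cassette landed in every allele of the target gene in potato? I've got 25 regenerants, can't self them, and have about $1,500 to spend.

I'd screen by PCR for alleles that lack the cassette, then count insertions by ddPCR in the best few. Assuming your cultivar is tetraploid, junction PCR alone can't distinguish one targeted allele from four.

Run both junctions and a PCR across the empty site on all 25, with the parent as control. Put the genomic junction primers outside any homology arms, and use sites conserved across your cultivar's haplotypes, since potato's dense SNPs readily cause allele dropout. Keep plants with both junctions and no empty-site band. Allow about $250. If your gene has close paralogs, sequence that band before rejecting a plant with both junctions, since primers that look specific in the parent may amplify a paralog once every target allele is interrupted.

A missing band can also mean a large deletion, so run ddPCR on up to eight candidates, measuring a junction against a reference known to have four copies. You want a ratio of 1.0 rather than 0.75. If the arms are too long for a junction assay, count the cassette itself, remembering that random insertions also contribute. Allow roughly $700 including probes, but get a quote.

Spend the remainder on nanopore sequencing of long amplicons from the finalists, using flanking SNPs to assign intact insertions to haplotypes. That's also my fallback without ddPCR, since qPCR separates three copies from four poorly.

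Regenerants can be chimeric, so retest winners after a round of nodal cuttings. And if you only need a knockout, sequence the empty sites before discarding anything, as those alleles may already carry frameshifts.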